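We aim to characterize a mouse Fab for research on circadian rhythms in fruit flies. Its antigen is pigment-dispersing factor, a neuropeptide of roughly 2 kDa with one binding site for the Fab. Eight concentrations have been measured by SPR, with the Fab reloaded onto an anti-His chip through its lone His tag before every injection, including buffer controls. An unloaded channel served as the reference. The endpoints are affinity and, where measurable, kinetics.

**Inspection.** After subtracting the reference and buffer controls, we will screen for concentration-dependent downturns and subzero tails, and examine the reference for peptide binding. Global 1:1 fitting will be used only for undistorted curves.

**Rationale.** Antigen binding appears able to detach singly tagged Fab, a loss absent from buffer controls. Each departing Fab weighs as much as about 25 peptides, so minor losses can bias both rates.

**Affected curves.** Association will be trimmed at its plateau and fitted to R = Req × (1 − exp(−kobs × t)). Regression of kobs on molar concentration C will supply ka as the slope. Dissociation will be fitted independently, from injection end, to R = A × exp(−kd × t) + offset, with the offset floating above or below zero. KD will equal kd/ka. If rates are too fast to resolve, we will fit the plateaus preceding any decline to Req = Rmax × C/(KD + C) and report only KD.

**Acceptance.** These fits lack independent confirmation and may retain bias. Estimates must withstand altered windows and removal of the highest concentration, or we will remeasure using biotin capture.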